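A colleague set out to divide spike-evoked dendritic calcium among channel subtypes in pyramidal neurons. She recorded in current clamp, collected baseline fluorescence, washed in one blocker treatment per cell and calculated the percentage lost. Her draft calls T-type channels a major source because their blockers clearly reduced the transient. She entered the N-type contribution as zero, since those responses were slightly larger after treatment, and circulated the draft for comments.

Neither conclusion follows yet, because the percentages assume an unaltered dendritic spike. T-type blockers can reduce its height and thus recruitment of other channels. N-type block can broaden it through lost BK potassium current, concealing real N-type entry. Both occur in mouse layer-5 proximal apical dendrites, but results elsewhere are inconsistent, so she must check directly.

She should repeat each application while imaging a voltage dye at the calcium site at 20 kHz, averaging about four bleach-corrected trials in each of 8–10 cells. After comparing heights, she should align peaks and test drug-minus-control differences against baseline noise over the following 0–0.5, 0.5–1 and 1–2.5 ms.

The enlarged N-type responses already justify another experiment. She should block BK with 1 μM iberiotoxin, add the N-type blocker, and calculate 1 − (combined signal)/(iberiotoxin signal). A switch to a reduction would support coupling and estimate entry during the broadened spike.

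A smaller spike under T-type block would leave that share undetermined and call for an unrelated blocker. Meanwhile, the draft should give signed, unranked drug effects and acknowledge possible waveform changes.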